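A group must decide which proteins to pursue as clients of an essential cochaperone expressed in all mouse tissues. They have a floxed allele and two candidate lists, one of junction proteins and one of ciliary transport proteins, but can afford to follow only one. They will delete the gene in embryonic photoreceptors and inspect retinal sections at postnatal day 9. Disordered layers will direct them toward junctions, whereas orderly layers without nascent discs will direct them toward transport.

Most people would take any available Crx-Cre and read the sections as a report on photoreceptors. To see why that fails, follow how a section acquires its appearance.

Cells are directly harmed where Cre activity overlaps with need for the gene. For a universally required gene, that overlap is the driver's entire territory. The 12-kb Crx-Cre territory includes parts of the brain and the retinal pigment epithelium (RPE), which supports photoreceptors. Its sections therefore combine photoreceptor defects with consequences of injury elsewhere. Whorls could send the group after junction proteins even if photoreceptors lacking the cochaperone can form layers perfectly well.

It follows that the territory must be narrowed. Use the 219-kb BAC-Crx-Cre, verify with tdTomato that RPE is spared, inspect bipolar labeling, and confirm protein loss on sections. If layers and growth are normal but electron microscopy shows failed disc formation, pursue transport. If whorls persist, exclude deletion outside the neural retina before choosing junctions.

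This reasoning has support from only one gene pair, and differences in Cre onset or efficiency could also influence whorling.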